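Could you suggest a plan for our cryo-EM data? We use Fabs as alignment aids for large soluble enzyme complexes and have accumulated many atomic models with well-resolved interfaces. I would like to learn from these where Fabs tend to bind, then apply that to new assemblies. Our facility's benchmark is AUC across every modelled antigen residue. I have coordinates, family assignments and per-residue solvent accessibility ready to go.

Leave the accessibility column aside while you count amino acids. Your large assemblies contain plenty of core, and your benchmark rewards ranking it low, just as it would with crystal structures. Neighbourhood propensity scores do that largely through the difference between core and surface composition. Counting only exposed residues strips out that difference, and supplying exposure afterwards will not completely restore it.

First, split the models by homology. In each training set, mark residues within 4 Å of a Fab as epitope and assign all others to the background. Down-weight repeated antigens, add pseudocounts, and take the log of each amino acid's epitope frequency divided by its background frequency.

Next, delete the Fabs but retain all enzyme subunits. Add up the log ratios within Cα radius k of each residue, using weight 1 − 0.8d/k at distance d, and search k from 4 to 28 Å.

Finally, blend in the negated neighbour count from the side-chain-facing half-sphere, expecting a small gain. Compare the sum, exposure and blend on identical folds, family by family.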